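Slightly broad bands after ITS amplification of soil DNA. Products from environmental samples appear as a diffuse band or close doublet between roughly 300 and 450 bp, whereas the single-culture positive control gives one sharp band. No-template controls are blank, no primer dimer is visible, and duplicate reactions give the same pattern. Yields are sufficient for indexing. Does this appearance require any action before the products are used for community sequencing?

No action is needed. ITS length varies among fungi, so a soil community normally gives a diffuse band or doublet, while a single culture gives a sharp one. With blank negatives, matching duplicates and no visible dimer, your products are ready to use.

1. Clean up as usual, typically with 0.8 to 1.0 volumes of SPRI beads. Avoid cutting out a band or selecting a narrow size range, which would remove real taxa.
2. Index with your standard protocol, usually about eight cycles, and carry the negatives and positive control through to sequencing.
3. Quantify by fluorescence and pool in equimolar amounts, using the mean indexed library size from a TapeStation or Bioanalyzer trace. Expect that trace to be broad too.

Preserve the same length variation during analysis. Remove primers from both ends of the reads, since short amplicons can read through, and avoid truncating to a fixed length.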